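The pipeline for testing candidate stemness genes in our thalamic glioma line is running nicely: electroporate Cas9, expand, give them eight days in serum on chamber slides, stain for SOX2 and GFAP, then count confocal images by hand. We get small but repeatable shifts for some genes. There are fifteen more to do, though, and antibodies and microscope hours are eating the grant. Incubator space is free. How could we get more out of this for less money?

I'd leave the cells in serum for four to five weeks, count the floating spheres that re-emerge, and save the staining for hits. It mostly costs medium and incubator time. In some H3K27M lines, controls flatten, die back and then regrow spheres while cells lacking a stemness gene don't, so a small day-eight shift may become a clear difference.

1. Keep your editing, but seed one million serum-naive cells per T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Small wells may hold too few resistant cells.
2. Change half the medium twice weekly, returning floating cells, and continue through the die-off.
3. Count spheres blind in ten random fields per flask on the tissue culture microscope, in three independent runs.
4. Include a control guide in every batch, and plate each knockout without serum exposure to expose general growth defects.
5. Confirm the best three or four with a second guide and your staining.

Not every line does this, so try it first on controls, your strongest existing hit and a negative gene, looking weekly to set the counting day. Then run the fifteen in overlapping batches of five. Freeze pellets so you can check editing or run qPCR later, keeping spheres and attached cells separate, since attached controls can resemble knockouts.

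If spheres don't return, replate in stem medium at 10, 50, 250 and 1,000 cells per well and calculate sphere frequencies with the free ELDA tool. Or move the staining to 96-well plates at 40 µl per well, image on a widefield microscope, and count with CellProfiler. Your hand-counted images are a ready-made check on the automated counts.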